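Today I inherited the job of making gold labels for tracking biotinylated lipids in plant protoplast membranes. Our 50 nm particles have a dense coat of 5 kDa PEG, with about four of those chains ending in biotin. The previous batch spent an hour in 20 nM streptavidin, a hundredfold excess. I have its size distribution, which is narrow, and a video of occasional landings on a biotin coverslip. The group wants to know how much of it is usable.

The matching chain lengths worry me. Neighbouring PEG can bury a rare biotin, lowering the association constant k from about 10⁷ to perhaps 10²–10³ M⁻¹s⁻¹. Occupancy follows f = 1 − exp(−kCt), so protein concentration C and time t matter, however impressive the excess sounds. With 20 nM and 3,600 seconds, I get only 1–7%. Most particles could be empty, and sizing would not reveal it.

My main job is therefore to remake the coat with 3 kDa background PEG, keeping biotin on 5 kDa. I will load portions at 20, 200 and 2,000 nM and use the top one as a reference if activity has levelled off.

After washing and matching particle concentrations, I will count initial landings for old and new batches, subtract a blocked coverslip, and check that diffusion is not limiting capture. Taking four proteins as saturation, mean loading is m = 4 × (rate/reference rate), and the usable fraction is 1 − exp(−m). That remains an estimate, since it assumes landings scale linearly with protein count.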